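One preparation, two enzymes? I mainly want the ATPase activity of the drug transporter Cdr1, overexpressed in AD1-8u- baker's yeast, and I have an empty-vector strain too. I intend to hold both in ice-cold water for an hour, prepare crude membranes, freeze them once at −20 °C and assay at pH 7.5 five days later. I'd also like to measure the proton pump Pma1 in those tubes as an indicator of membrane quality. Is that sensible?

The hour in cold water followed by the freezer is what stands out, because it suits only one of your enzymes. In crude AD1-8u- membranes, including those overexpressing Cdr1, that sequence eliminates detectable Pma1 activity at pH 7.5. A perfectly good preparation would fail your quality test.

For Cdr1, losing the pump is useful. Starve as planned, freeze once for no more than seven days, and subtract the rate of identically handled empty-vector membranes. Expect to sacrifice about half of Cdr1's own activity.

For Pma1, take part of the culture before starvation and assay its membranes unfrozen. Freezing alone costs about three quarters of pump activity in the Cdr1 strain. Use the rate with 40 µM oligomycin minus the rate with oligomycin plus 400 µM vanadate, remembering that oligomycin-resistant transporter activity can inflate it.

I wouldn't carry this scheme to another host or transporter without comparing it against fresh, unstarved membranes. In your system, keep the frozen tubes for Cdr1 and drop Pma1 as their quality marker.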